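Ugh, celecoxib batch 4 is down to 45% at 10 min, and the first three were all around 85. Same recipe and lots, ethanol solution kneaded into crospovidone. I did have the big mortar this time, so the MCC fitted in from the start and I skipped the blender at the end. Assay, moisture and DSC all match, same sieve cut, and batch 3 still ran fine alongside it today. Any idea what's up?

My best bet is that adding the MCC early caused it. In the first three batches, all the celecoxib dried onto crospovidone, which swells and disperses it quickly. This time the MCC soaked up some of the solution, and kneading and drying may have left dense granules cemented with hydrophobic drug. Assay, DSC and sieve cut could all miss that. Drying with MCC can slow or speed release depending on the formulation, so confirm it with your next batch.

Skipping the blender may have contributed, since you no longer have clean MCC between the loaded particles to separate them and wick water in. Less likely, the bigger mortar changed how hard or evenly you kneaded.

For a quick check, drop a pinch of batches 3 and 4 into medium and watch for grains that persist. Then gently grind some of batch 4 and run it beside an untouched portion and one that has only had the usual blending. If grinding restores release, the granules are the problem. If blending is enough, it was just clumping.

For batch 5, knead the solution into crospovidone alone, dry and sieve as before, then blend in the MCC dry. Keep the big mortar so that you also test whether it matters. Run it beside batch 4 and a plain dry blend, looking for a return to about 85%. If batch 5 is still slow, go back to small portions with your original kneading time.

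You may be able to rescue batch 4 for exploratory work by grinding it and blending in 2 to 5% fresh crospovidone, but I wouldn't count it as a replicate.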